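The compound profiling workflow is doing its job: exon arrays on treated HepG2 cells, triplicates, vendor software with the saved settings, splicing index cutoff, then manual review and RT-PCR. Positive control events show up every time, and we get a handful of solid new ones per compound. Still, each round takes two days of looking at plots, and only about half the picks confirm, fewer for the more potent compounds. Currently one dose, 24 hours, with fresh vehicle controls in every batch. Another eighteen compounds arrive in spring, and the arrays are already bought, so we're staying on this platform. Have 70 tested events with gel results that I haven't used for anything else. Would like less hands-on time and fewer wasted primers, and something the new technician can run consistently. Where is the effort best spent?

Spend it on turning those 70 gel results into a scripted filter. My bet is that many failures come from genes whose overall expression changes, which distorts the splicing index and would explain why potent compounds do worse.

1. Check the saved settings and plot splicing index against gene fold change for a potent compound. PLIER for exons with IterPLIER for genes tends to make gene changes larger than exon changes, so exons look skipped in upregulated genes and included in downregulated ones. If you have that pairing, reprocess both levels with RMA. The trend should flatten, but use your gels to see whether the picks improve.
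2. Tabulate each tested event with its outcome, splicing index, gene fold change, exon and gene intensity, detection p-values, replicate spread and supporting probe count. Plot confirmed against failed events for each. Keep failed PCRs separate from true negatives.
3. Choose two or three simple rules, since 70 events won't support an elaborate model. I'd start with the gene expressed in both conditions and changing less than twofold, the exon detected in at least one, and no cross-hybridizing probes. Leave out one compound at a time to check the rules, and make sure the positive controls survive.
4. Script the rules on the vendor export, producing a ranked list and one standard plot per event. Have the technician review only the top 15 to 20 against a short checklist, after practicing blind on the old events. Put strong events in highly regulated genes on a reserve list.
5. Flag probesets that turn up with many unrelated compounds, as these are often artifacts or general stress responses. Also check the event type before ordering primers, because alternative first and last exons won't confirm in a flanking-exon assay.
6. Before using arrays on the new compounds, run a viability dose series. For toxic ones, choose a dose that leaves at least 80 to 90% viability. If expression changes are the problem, also pilot one potent compound at a lower dose or 6 to 8 hours by RT-PCR of known events. Add that as an extra condition if you need comparability with earlier rounds.

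Keep the triplicates and fresh vehicles, and the vendor preprocessing if it passes the first check. Freeze the settings and rules before spring, and test a few events just below the cutoff in the first round, since your 70 were handpicked and can't show what you've been missing.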